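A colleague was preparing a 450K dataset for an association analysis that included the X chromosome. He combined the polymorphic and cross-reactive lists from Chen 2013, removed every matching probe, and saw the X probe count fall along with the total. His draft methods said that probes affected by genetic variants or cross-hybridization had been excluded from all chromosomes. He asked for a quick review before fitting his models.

Most reviewers would first check that the overall loss looks normal and that some X probes have gone. Both checks pass here, yet the methods sentence is wrong. All of his X removals came from the cross-reactive list, because the polymorphic list from that publication has no sex-chromosome entries. Combining the files hid the gap, and an array-wide percentage cannot reveal it.

He should keep the files apart, look up their probes in the manifest, and count unique IDs on each chromosome. An empty X row means that the list does not cover X. An empty Y row is less telling, as polymorphic Y counts are normally in single figures.

He should then add a recent variant annotation with verified X entries, preferably covering the extension site and final five probe bases. With a minor allele frequency cutoff of 1%, roughly 150–180 X probes should be flagged. His methods should name the reference version, cutoff and removals per chromosome. Until then, they must say that the X data have not been filtered for polymorphisms.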